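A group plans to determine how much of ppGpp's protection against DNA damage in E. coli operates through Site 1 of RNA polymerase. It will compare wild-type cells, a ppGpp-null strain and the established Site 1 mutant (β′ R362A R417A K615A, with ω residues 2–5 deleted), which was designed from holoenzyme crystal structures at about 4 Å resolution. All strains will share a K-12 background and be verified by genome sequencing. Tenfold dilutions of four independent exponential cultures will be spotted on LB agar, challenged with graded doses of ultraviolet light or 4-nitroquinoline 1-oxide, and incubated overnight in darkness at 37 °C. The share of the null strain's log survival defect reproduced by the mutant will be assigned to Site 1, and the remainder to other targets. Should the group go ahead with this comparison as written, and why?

The comparison only gives us a share if the mutant has lost all Site 1 function and nothing else. Sequencing deals with suppressors present in the stocks, darkness prevents photoreactivation, and graded doses with four cultures should resolve large survival differences. None of that tells us what the allele does.

It was designed from holoenzyme, the form that initiates transcription, and its standing rests chiefly on promoter regulation. Protection against ultraviolet and 4-nitroquinoline 1-oxide lesions plausibly works through elongating polymerase, which stalls at damage and recruits excision repair. That complex has released sigma and closed around DNA and RNA, and Site 1 lies between modules that move relative to each other. At 4 Å, side-chain contacts were also uncertain to begin with.

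Could three substitutions and a deletion destroy the pocket regardless? They may well, but losing the response at promoters doesn't establish that it is lost during elongation. If some remains, the mutant could survive like wild type, and we would credit other targets with work done by Site 1.

The error could also run the other way. Altering β′ and trimming ω might change pausing or enzyme stability independently of ppGpp, and we would count any resulting sensitivity as lost protection. With these three strains, we couldn't recognise either problem.

Even a clean allele wouldn't make the subtraction exact. Log defects add only when the routes act independently, and Site 2 with DksA, or effects on replication and translation, could compensate for Site 1 or depend on it.

So we shouldn't go ahead as written. We should keep the survival assay with two additions. First, we should test purified mutant elongation complexes against wild type, with and without ppGpp, to confirm that basal pausing is normal and the response is gone. Second, we should put the allele into the ppGpp-null background, where it should leave survival unchanged.

I expect the mutant to be less sensitive than the null. I can't say whether the allele will fail either check, but I am confident that survival alone would be ambiguous. If it passes both, we can report how much protection requires Site 1 under these conditions.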